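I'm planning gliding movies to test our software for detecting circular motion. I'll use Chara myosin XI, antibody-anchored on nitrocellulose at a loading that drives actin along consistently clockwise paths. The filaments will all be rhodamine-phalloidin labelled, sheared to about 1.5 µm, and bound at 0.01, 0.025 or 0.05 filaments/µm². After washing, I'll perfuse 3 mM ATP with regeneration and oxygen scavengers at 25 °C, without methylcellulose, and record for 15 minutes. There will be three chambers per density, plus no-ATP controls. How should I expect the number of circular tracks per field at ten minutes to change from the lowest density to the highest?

The scaling depends on whether each filament circles by itself or needs neighbours to do so. Your motor loading already produces consistently clockwise paths, so curvature is available to a lone filament. With the same surface and length distribution throughout, each should have about the same chance of tracing a circle.

Collective behaviour could change that, since crowded, curving filaments can align and gather into shared rings over time. At your highest density, though, number density multiplied by length squared is only about 0.11, whereas alignment generally needs values of order one or more. Typical spacing falls from 10 µm to about 4.5 µm, still three filament lengths. Fast gliding will bring many encounters in ten minutes, but without methylcellulose these should mostly be brief crossings, and washing leaves no reservoir to build up the surface population.

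Running out of fuel is also unlikely with 3 mM ATP and regeneration, while the scavengers should limit bleaching and motor damage. Filament loss is more plausible, because short filaments can escape a fast myosin when nothing presses them against the surface. Some may also break. Your ten-minute population could therefore differ appreciably from what you bound, but both processes act on individual filaments and should change all three conditions by a similar factor, preserving their ratios.

That leaves the distinction between circles present and circles detected. A field 100 µm square starts with 100, 250 or 500 filaments, all labelled, and Chara myosin can move them at tens of micrometres per second. Slow acquisition would risk swapping identities and breaking tracks most often in the densest chambers. Choose a frame interval that keeps movement below about half a filament length.

I would expect a roughly proportional increase, about 1 to 2.5 to 5, giving five times as many circular tracks at the highest density as at the lowest, with similar radii and the same handedness. I am fairly confident of that trend, though less so of the absolute counts.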